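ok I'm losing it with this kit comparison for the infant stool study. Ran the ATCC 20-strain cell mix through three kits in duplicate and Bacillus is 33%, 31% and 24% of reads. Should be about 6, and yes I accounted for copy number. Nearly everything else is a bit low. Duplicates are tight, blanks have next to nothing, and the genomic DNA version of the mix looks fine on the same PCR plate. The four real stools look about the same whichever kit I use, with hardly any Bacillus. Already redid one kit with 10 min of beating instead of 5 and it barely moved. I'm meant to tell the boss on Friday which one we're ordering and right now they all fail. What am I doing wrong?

Probably nothing, and you can still choose on Friday. That ATCC cell mix can give around 30% Bacillus with kits that work well on other material, and your good DNA mix, clean blanks and matching stools all fit that. Everything else looks low because percentages must total 100. The cause is unclear, but don't chase the label with more beating, and leave this mock out of the ranking. Even with Bacillus dropped and the rest rescaled, you can't assume the other 19 are a fair test.

Order another supplier's cell mock today, such as Zymo's, and run it through all three kits in duplicate, since kits that agree can still share a bias. Ideally pick a gut version with Bifidobacterium, since it matters so much in infant stool. Within about threefold per genus is a reasonable guide. Meanwhile, compare Bifidobacterium across kits in your stools, then the other tough Gram-positives. If one kit consistently recovers those better, favour it. If they're close, as your stools suggest, choose on yield from your smallest samples, hands-on time and price.

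Email ATCC the lot number and your results, asking for their sequencing data on that lot. If your vial sat warm, rehydrate a fresh one cold and extract immediately to rule out growth, though a new vial or lot may well show the same excess. The order needn't wait for that.

Tell your boss that the kits agree on the four stools and the Bacillus excess most likely comes from the control product. Name your pick, and if the second mock isn't back by Friday, order a small pack and confirm before buying for the whole study.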